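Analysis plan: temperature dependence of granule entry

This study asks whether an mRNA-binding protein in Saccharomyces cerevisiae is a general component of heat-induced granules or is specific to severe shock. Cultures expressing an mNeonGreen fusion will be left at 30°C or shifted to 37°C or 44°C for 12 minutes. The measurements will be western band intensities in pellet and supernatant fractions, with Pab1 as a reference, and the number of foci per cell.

The usual first choice would be to fractionate native lysates and accept a negative result wherever Pab1 pellets. That approach confounds recruitment with stability, since a protein can leave mild-heat foci during extraction while Pab1 remains sedimentable. Our conclusion at 37°C will therefore rest on paired native and crosslinked samples.

When treatment ends, all cultures, including controls, will be split and an aliquot fixed for microscopy. Native halves will be collected immediately. The others will receive 1% formaldehyde for 1 hour in ice water, then 0.1 M glycine, before collection and washing.

Cells will be disrupted with glass beads in 50 mM Tris-HCl pH 7.6, 50 mM NaCl, 5 mM MgCl2, 0.1% NP-40 and 1 mM β-mercaptoethanol with EDTA-free protease inhibitors. Lysates will be cleared at 2,000 × g, sampled for total protein, and separated at 10,000 × g. Each spin will last 10 minutes, with lysis and spins at 4°C. Both fractions will be heated in sample buffer at 95°C for 20 minutes and blotted.

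Within each arm, enrichment will be calculated as (pellet/supernatant after heat) ÷ (pellet/supernatant at 30°C). Native values reproducibly above one will indicate stable association. Foci accompanied by enrichment solely in the fixed arm will suggest labile association. Specificity to severe shock will be supported only if 44°C produces recruitment while 37°C produces neither additional foci nor enrichment in either arm.

Pyk1 must remain soluble, or we will inspect for unbroken cells and repeat with lighter fixation. Separate cultures given 100 µg/ml cycloheximide 10 minutes before heat will test dependence on polysome disassembly. Granule identity will be assessed by colocalization with stress granule and P-body markers at each temperature.

Recovery by crosslinking has little precedent, and lability is its probable rather than established cause. We will pilot the fixation conditions and report any disagreement between blots and foci counts.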